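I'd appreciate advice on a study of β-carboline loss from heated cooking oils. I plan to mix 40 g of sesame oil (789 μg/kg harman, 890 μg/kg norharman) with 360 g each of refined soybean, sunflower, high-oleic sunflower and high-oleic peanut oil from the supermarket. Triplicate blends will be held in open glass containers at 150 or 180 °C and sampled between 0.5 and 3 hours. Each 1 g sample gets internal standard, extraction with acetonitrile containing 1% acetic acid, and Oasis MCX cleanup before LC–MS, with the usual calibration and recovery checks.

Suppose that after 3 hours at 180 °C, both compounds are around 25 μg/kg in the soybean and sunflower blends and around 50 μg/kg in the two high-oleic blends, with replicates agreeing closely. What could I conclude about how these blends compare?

Let's follow the compounds from the bottle. Tenfold dilution gives us about 79 µg/kg harman and 89 µg/kg norharman. Refined oils should add little, and the high-oleic oils would need to contribute tens of µg/kg to explain the gap, which an unheated sample of each blend would readily show.

During heating, the compounds can stay intact, escape into the air, or react, plausibly with lipid oxidation products. Evaporation should be broadly similar from matching containers at the same temperature, so it is a poor explanation for a twofold difference. Faster oxidation of the polyunsaturated oils fits better, although supermarket oils also differ in antioxidants.

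Next we extract, and the more oxidised oils could hold back analyte or suppress ionisation. However, relative recovery would have to halve. These bases suit acidified acetonitrile and MCX, and our internal standard and recovery checks make that much bias unlikely. Covalent adducts would go uncounted, but that is real loss of the parent compound.

So we can conclude that, after 3 hours at 180 °C, the soybean and sunflower blends retain about half as much of each compound as the high-oleic blends, with losses of roughly 70% versus 40%. That is consistent with oxidation-driven loss, though it does not isolate fatty acid composition as the cause or show that the resulting oil is safer.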